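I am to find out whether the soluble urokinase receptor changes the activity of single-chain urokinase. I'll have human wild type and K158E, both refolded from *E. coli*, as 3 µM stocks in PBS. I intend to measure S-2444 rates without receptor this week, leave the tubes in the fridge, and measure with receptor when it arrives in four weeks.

Those four weeks could masquerade as receptor stimulation. Wild type gains roughly tenfold in that time when refrigerated uninhibited, and even plasmin-resistant K158E edges upward.

Keeping both in 10 mM benzamidine is workable, though I can't assume complete protection. I'll strip it out by size exclusion at the last moment, because it suppresses rates, then immediately assay with and without receptor side by side. Any two-chain enzyme will follow the precursor through the column, so I'll enter the receptor-free rate as a ceiling on the precursor's own activity.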